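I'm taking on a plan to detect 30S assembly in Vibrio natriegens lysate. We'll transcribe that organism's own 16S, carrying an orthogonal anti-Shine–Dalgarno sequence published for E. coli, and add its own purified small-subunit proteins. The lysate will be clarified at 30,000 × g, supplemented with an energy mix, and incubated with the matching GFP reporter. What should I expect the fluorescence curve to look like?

People will ask whether RNA and proteins from different species can fit together, but all our subunit parts come from one organism. The borrowed item is the claim of specificity. A probe that was ignored by the residents of one system may be noticed by those of another, and where residents are numerous and efficient, rare recognition can outweigh everything that the intended target does.

That spin leaves native ribosomes in the lysate. If they ignore the reporter, I'd expect a lag and then a modest rise as subunits assemble. If they read it, I could get an earlier rise with no assembly whatever, and announce a success that isn't one. I can't predict which. Even with E. coli PURE, labs get different answers, from undetectable leak to around 10% of normal expression, and the reason is untested. For Vibrio I have only grounds to look.

Before interpreting any curve, I'll leave out the 16S template and run the published reporter, a normal Shine–Dalgarno (SD) reporter and a no-reporter blank. A clean candidate should track the blank while the normal one climbs. If it doesn't, I can try complementing both the standard strong SD and the anti-SD, with the spacing to the start codon unchanged. That can reach a background of about 2% in PURE, though I can't assume so here. I needn't stop the new subunits from reading other messages. I'll retest for native silence on the reporter, and only then look for a rise that depends on the 16S template.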